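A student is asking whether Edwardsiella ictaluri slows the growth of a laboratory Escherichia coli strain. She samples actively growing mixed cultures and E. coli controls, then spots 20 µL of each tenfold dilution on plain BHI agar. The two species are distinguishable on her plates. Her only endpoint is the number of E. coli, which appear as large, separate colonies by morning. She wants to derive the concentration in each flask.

Choose a dilution with well-separated E. coli colonies, because the derivation assumes that each viable unit deposited yields one visible colony.

That assumption can fail when E. ictaluri is the organism being counted. On plain BHI it may form only patches, probably because of peroxide, and catalase at 100 U/mL has restored colonies in one strain. Here the target is healthy E. coli, which grows readily from single cells on this agar, so her plates are suitable.

Let the flask contain C colony-forming units per millilitre. Dilution by a factor D leaves C/D per millilitre. A spot of volume V therefore delivers an average of CV/D units. The mean colony count, N, estimates this quantity, and rearranging gives C = ND/V.

Her spots have a volume of 0.02 mL, so C = 50ND. She should calculate this for at least three independent cultures per condition, confirm roughly tenfold steps between dilutions, and compare the log concentrations of mixtures and controls.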